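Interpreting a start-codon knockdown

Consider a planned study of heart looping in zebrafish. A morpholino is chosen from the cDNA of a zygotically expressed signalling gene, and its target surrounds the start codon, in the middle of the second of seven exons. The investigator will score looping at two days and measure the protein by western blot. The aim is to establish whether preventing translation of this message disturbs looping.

The blot can establish that protein is lost, but it cannot establish how. A morpholino bound inside an internal exon can make the splicing machinery skip that exon, and in zebrafish this occurs even with targets covering the start codon. Here, skipping would remove the normal initiation site from the message altogether.

Begin by confirming the target's position in genomic sequence. Any site within an internal exon, beside a junction or across one deserves attention. Sites across junctions are easily overlooked, but a small body of Xenopus evidence shows that roughly 12 contiguous paired bases can suffice for intron retention. That number is not a minimum.

The central experiment is RT-PCR on embryos given the dose used to score looping. Amplification from exon 1 to exon 3 gives a shorter product if exon 2 is skipped. Amplification across an adjacent intron gives a longer product if it is retained. Long introns call for an additional intronic primer.

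Contaminating DNA and unprocessed transcripts both imitate retention, even when sequenced. The RNA must therefore be treated with DNase and tested without reverse transcriptase, and a candidate product must be enriched relative to control-injected siblings. Sequence it once those conditions are met.

Also measure how much correct message remains, normalised to a reference transcript. An abnormal band can be faint because nonsense-mediated decay removes the RNA. Finally, reproduce the looping defect with a non-overlapping morpholino and inspect the splicing of close paralogues.

When the RNA is unchanged, substantial mis-splicing at that site and stage is unlikely, and interpretation rests on the specificity controls. When correct message alone declines, withhold judgement, because reduced expression cannot be separated from degraded or unamplified abnormal RNA. When a skipped or retained product is enriched, report the heart phenotype as that of a splice-blocking morpholino that may also inhibit translation.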